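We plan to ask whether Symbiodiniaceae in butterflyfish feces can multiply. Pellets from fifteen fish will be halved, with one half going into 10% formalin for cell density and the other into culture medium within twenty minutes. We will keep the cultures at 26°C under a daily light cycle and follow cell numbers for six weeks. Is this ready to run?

Deterioration in transit is the obvious concern, but twenty minutes leaves little time for it.

You are keeping separate material because preservation would destroy what you measure. That precaution sometimes proves unnecessary, when a test reads a durable trace that outlasts the organism. Symbionts fixed alive in 10% formalin, for instance, reportedly go on excluding trypan blue, whereas previously dead ones turn blue. A simple live/dead count could therefore come from your fixed halves.

Your readout, though, is multiplication over six weeks. It requires continuing life, and no trace left in a fixed cell can supply that. Even a cell that excludes dye may be unable to divide.

Run the plan as written. Use the formalin halves for density, put the unfixed halves into medium, and record growth fish by fish.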